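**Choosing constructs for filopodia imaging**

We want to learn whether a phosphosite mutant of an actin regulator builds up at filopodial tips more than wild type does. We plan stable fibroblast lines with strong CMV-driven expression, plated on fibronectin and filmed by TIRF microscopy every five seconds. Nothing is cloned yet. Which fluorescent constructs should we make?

**Best answer**

You'll be combining a mutation with a sizeable attachment. Attachments can disrupt native partnerships or create new ones while leaving other properties intact. The A2A adenosine receptor is a useful reminder: a large tag on its cytoplasmic tail spares antagonist binding but reduces agonist potency, probably by hindering G protein coupling.

Your fluorescent protein could likewise spare the wild type's distribution while distorting the mutant's. Overproduction and a cramped tip favour high local concentrations, where weak GFP self-association might retain it. You'd then credit the phosphosite with controlling tip release. Evidence comes from one ciliary protein, so treat this as a suspicion.

Make four constructs: each allele with GFP, and each with an unrelated monomer such as mCherry. Sharing a tag, matching expression and repeating lines cannot exclude an artifact that needs the mutation too. Use identical promoters, linkers and fusion positions, check wild-type function, and compare tip-to-shaft ratios at similar expression. A real difference should appear with both tags. If it appears with only one, stain untagged mutant before interpreting it.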